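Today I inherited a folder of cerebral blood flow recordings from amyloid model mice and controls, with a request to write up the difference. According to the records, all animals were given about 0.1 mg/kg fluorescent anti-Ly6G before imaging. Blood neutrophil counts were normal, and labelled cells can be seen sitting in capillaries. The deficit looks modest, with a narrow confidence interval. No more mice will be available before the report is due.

My difficulty is that nothing here was recorded without antibody. Normal counts tell me the neutrophils survived, but this dose may still weaken their adhesion and raise flow in the model. Does treating everyone alike protect me? It does not, because controls have almost no stalls to clear.

The stuck cells do not reassure me either, since I cannot see the ones that have already left. The narrow interval only means that I have measured the post-injection state precisely.

I will therefore call the result "the flow deficit after anti-Ly6G" and say that it probably underestimates the untreated deficit. I will flag stall counts and durations as possibly low too. I won't borrow a correction factor, since I cannot assume that effects scale across doses or models.

I should add that the evidence is narrow and other labs' findings are mixed. To check it here, I will request age-matched mice of both genotypes and follow the same regions before and after our dose, with isotype controls. Their baselines will give me the untreated deficit directly.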